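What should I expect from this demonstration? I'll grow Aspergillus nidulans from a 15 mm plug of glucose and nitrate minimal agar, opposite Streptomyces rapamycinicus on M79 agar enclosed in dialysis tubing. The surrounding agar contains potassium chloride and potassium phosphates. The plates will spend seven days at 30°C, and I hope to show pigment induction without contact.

Hidden hyphae touching the bacterium would be the usual objection, but the tubing excludes them.

Whenever a growing population lives off one small source of signal, I ask whether there will be enough to go round. When this fungus has food across the whole plate, it forms a thick mat and scarcely colours, possibly because the inducer is divided among too many cells.

That requires dense growth, however, and your surrounding agar has no added carbon or nitrogen. Mycelium leaving the plug will be thin, which is the condition in which induction shows.

Go ahead as planned. Expect yellow in the hyphae facing the bacterium, somewhat fainter than without tubing, and an uncoloured far side. You can read that in the ordinary way, as induction at a distance.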